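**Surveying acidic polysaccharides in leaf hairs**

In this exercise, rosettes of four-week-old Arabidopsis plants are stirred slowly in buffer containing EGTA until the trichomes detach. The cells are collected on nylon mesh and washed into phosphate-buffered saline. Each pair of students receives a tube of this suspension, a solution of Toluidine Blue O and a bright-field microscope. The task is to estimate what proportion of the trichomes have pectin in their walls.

Most people would first stain for five minutes, as for a section. That suits trichomes vortexed with beads, but leaves most stirred ones pale, probably because dye enters undamaged walls slowly. Allow an hour instead. Mix 20 µL of suspension with 20 µL of 0.02% (w/v) dye, incubate in the dark, and count pinkish purple cells as positive. An hour works, although the minimum is unknown, so check that the positive fraction levels off across 5, 30, 60 and 120 minutes. Early paleness alone never establishes that pectin is missing.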